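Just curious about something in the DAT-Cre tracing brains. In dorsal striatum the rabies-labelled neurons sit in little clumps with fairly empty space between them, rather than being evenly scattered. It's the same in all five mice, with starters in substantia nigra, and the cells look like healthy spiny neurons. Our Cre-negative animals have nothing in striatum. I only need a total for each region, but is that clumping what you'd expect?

Yes, that's what I'd expect. The clumps are very likely striosomes (also called patches), whose spiny neurons project preferentially onto nigral dopamine cells. The surrounding matrix contributes more to the projection onto GABAergic neurons of the pars reticulata, so it looks comparatively empty when you trace from DAT-Cre starters. With the same pattern in five mice, healthy cells and clean Cre-negative controls, there's nothing to troubleshoot.

For regional totals, the clumping only matters if you're sampling:

1. Count the whole dorsal striatum in each section you use, because a few small fields can hit or miss a clump by chance.
2. Take a regular series through its full length, such as every third or fourth section from a random start, and multiply by the interval.
3. If counting is automated, check a few dense clumps by hand, since touching cells tend to get merged and undercounted.

You don't need to confirm the compartments for your purposes. If you ever want to name them in a figure, stain a spare section for the mu opioid receptor, which marks striosomes.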